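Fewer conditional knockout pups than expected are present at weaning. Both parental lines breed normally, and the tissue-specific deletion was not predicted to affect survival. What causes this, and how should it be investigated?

The likeliest biological cause is deletion in a vital tissue, either because Cre is expressed more widely than advertised or because the target tissue matters more than predicted. Healthy parental lines don't exclude either.

First, check that the shortage is real. A Cre-positive flox/+ parent crossed to flox/flox gives 25% knockouts, and you need roughly 60 to 100 pups for a useful chi-square test. Look up the Cre insertion site, since linkage to the floxed gene can make knockouts rare without any deaths. Then regenotype with primers that detect wild-type, floxed and deleted alleles. Germline recombination can hide the floxed band or produce nulls, and passing Cre through the other sex often fixes it.

Litter records give the quickest clue. Normal-sized litters with another genotype in excess suggest linkage or miscalling, small litters suggest prenatal or immediate postnatal loss, and shrinking litters point to later death. Check births early each morning, look for milk spots, and genotype every carcass.

If knockouts are already missing at birth, genotype at E18.5, then work back through E14.5 and E10.5, counting resorptions. Examine embryos and placentas just before the loss, with a Cre reporter to map deletion. Survivors may have escaped recombination, so check them too.

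If early lethality is confirmed, move to a more restricted or inducible driver.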